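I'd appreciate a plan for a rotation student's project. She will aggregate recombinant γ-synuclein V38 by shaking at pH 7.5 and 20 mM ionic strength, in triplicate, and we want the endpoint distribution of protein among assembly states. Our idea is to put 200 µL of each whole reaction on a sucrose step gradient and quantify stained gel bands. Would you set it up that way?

Load each whole reaction on a 10–50% (w/v) sucrose gradient and spin at 113,000g for 4 hours, much as you propose. A preliminary pelleting step is needed when oligomers share the 50% layer with fibrils, as happens with I38/E110 in this buffer. Your variant is V38, which gives mostly monomer and small oligomers that go no deeper than 30% sucrose, well above the fibril position.

Have her run fresh monomer and preformed fibrils in parallel tubes to mark the zones. She should collect every fraction, quantify its band against known protein amounts, and confirm that the total accounts for what was in the 200 µL loaded.

Protein at 10% sucrose or less is monomer, and protein at 20–30% is small oligomer. The fibril standard will mark the 50% layer, which you can expect her samples to leave empty. Dividing each zone's protein by the total recovered gives its share. Use the single gradient for all three replicates and report those shares directly.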